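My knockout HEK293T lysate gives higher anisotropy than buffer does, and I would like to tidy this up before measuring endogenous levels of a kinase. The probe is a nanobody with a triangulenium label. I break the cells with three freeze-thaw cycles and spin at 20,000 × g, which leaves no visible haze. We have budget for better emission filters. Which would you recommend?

Changing filters is the natural first move, but suspect dissolved DNA and RNA first. They remain in clear supernatant and can slow the probe's rotation, probably through viscosity or dye binding, which no filter corrects. Prepare lysate with 5 mM MgCl2 and no EDTA, add a Benzonase-type nuclease, and incubate for 90 minutes at 37 °C before spinning. Compare it with an aliquot incubated without enzyme, and digest further until the background stops falling. Confirm that the kinase survives by immunoblot. Investigate the optics only if an offset persists.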